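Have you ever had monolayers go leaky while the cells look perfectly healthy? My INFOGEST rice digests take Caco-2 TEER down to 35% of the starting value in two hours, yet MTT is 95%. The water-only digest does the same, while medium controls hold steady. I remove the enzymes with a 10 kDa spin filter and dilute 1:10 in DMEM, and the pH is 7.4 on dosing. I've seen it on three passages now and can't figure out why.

The likeliest cause is digestive fluid components passing your 10 kDa filter, possibly bile salts or active enzyme fragments. These can loosen tight junctions without killing cells, so a normal MTT fits, and your water digest points away from the rice. Try a 3 kDa filter (4,000 g, 60 minutes, 4°C), which generally preserves the barrier at 1:10. Results vary between labs, so compare both filters on your water and rice digests. Check analyte recovery too, as larger peptides and bound minerals can be retained.

If TEER still falls, run water digests side by side, changing one thing in each:

- Omit the bile. If TEER holds, try 1:20 and 1:40 dilutions, or digest with less bile, which rice usually tolerates because it contains little fat.
- Heat the filtrate for five minutes in boiling water. Recovery points to protease getting past the filter, so keep that step.
- Leave out Pefabloc, if you use it, since it also passes the filter and can disturb monolayers.
- Pre-rinse the filter with water to remove glycerol and any preservative, although this is a less likely culprit.

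Include Lucifer yellow to see whether the drop means real leakage, then return the inserts to fresh medium and read TEER at 24 hours. Recovery suggests reversible junction opening.

Use the strongest dose that keeps TEER above roughly 80% of the medium control with normal marker flux. If that dilutes your analyte too far, remove bile with cholestyramine and check analyte recovery, because the resin also binds other compounds, including phenolics.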